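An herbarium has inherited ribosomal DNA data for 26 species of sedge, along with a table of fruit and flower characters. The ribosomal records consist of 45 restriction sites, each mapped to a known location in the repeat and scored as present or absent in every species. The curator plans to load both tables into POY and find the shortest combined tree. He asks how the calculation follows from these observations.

An enzyme cuts where its recognition sequence occurs, and mutations create or destroy such sites along lineages. Each mapped location therefore supplies one two-state character. On a candidate tree, let rᵢ be the fewest gains and losses needed for site i, and let mⱼ be the fewest changes needed for morphological character j. With equal weights, the changes add:

Total length = Σrᵢ + Σmⱼ.

This sum could conceal conflict if the molecular characters were themselves redefined for each tree. That happens when unaligned ribosomal sequences of differing lengths are optimized alongside morphology, since bases can be rematched to accommodate the anatomical groups. Secondary structure is then needed to anchor whatever positions it can.

Here the observations are already assigned to mapped locations, and POY receives no nucleotide strings to align. A site that contradicts the fruit characters keeps the same distribution among species on every tree, so its extra steps remain visible.

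The curator can therefore load both tables as ordinary fixed characters, minimize the sum, and report the strict consensus of the shortest trees with Bremer values.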